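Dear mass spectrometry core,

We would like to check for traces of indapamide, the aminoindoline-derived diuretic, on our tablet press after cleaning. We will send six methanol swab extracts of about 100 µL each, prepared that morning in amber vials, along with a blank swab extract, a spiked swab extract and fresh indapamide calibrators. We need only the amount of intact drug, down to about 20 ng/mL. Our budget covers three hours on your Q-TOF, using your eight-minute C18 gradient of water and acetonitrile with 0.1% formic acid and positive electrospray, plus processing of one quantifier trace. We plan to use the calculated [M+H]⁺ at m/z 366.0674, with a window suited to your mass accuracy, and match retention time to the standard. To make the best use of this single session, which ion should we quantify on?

Your calculated mass is right for protonated indapamide, but the indoline ring makes me hesitate to assume that most of the signal will land there. Indolines readily lose two hydrogens to become indoles, and a positive electrospray emitter is an oxidising electrode. Some intact drug could therefore leave the column and be detected at m/z 364.0517. The converted fraction can be greater at low concentrations, which would hurt most near your 20 ng/mL limit.

Fresh extracts and amber vials limit oxidation before injection, but cannot prevent it in the source. The same indole could also be present as a real degradant on the press, so I have to consider whether counting it would overstate intact drug. Chromatography should settle that. Material oxidised beforehand should have its own retention time, while ions formed in the source will follow the indapamide peak exactly. The chlorine-37 isotope of the oxidised ion falls at 366.0488, about 50 ppm below your target, so a 10 ppm window should exclude it at normal Q-TOF resolution.

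Signal could also go into the sodium adduct at 388.0493 or the fragment at 132.0808. I would not favour either, because sodium varies between swabs and calibrators, and the small fragment is less specific. Your blank and spiked extracts already address background and losses from the swab material.

I think the protonated molecule will probably be usable, but I cannot predict how much our source will oxidise it. Fortunately, a full scan records all these ions at no extra cost, and you need only choose the trace afterwards. Three hours allows roughly eighteen injections with overhead, enough for your eight extracts and a calibration series.

I would acquire in full scan and quantify on 366.0674, subject to one check before processing: we look at the spectra under the drug peak in the lowest calibrator and the spiked extract. If 366.0674 is too weak there and an exactly coeluting 364.0517 dominates in both, we spend your one trace on 364.0517, integrated only at indapamide's retention time.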